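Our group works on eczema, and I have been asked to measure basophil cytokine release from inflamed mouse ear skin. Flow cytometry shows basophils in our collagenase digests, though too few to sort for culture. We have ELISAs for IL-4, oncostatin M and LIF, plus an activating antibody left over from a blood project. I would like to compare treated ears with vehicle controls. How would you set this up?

Check the label on that leftover vial. If it is Ba13, which targets CD200R3, do not make it your only stimulus. In digested mouse lung, 1 µg/mL can fail to release any of your three cytokines even though the basophils transcribe Cd200r3. The same concentration of MAR-1, against FcεRIα, releases all three without priming, even from naive animals. That guidance rests on little evidence, experience elsewhere is mixed, and skin may behave differently, so begin with this pilot.

1. Prepare skin as usual, with lung as a reference. Incubate perfused, minced lung in supplemented DMEM with collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL) at 37°C for 45 minutes, drawing it through an 18-gauge needle at minute 30. Strain at 70 µm and lyse the erythrocytes.
2. Dispense one million unsorted cells per well into 96-well plates. About 200 µL of serum-containing DMEM is customary.
3. Stimulate with MAR-1 at 1 µg/mL, and give parallel wells Ba13 at that dose. Each tissue and treatment group needs its own unstimulated and isotype wells, because inflammation can raise basal secretion.
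4. Take supernatants for ELISA after 3 hours. In lung, this gives less background and catches LIF, which no longer exceeds controls at 24 hours. Use separate late wells if persistence interests you.
5. Score activation as IL-4 above isotype. If only MAR-1 works, suspect Ba13 before your cell numbers or kits.
6. Count basophils in each group and stain for c-Kit. Skin is rich in mast cells, which also carry FcεRIα. Neutrophils may contribute oncostatin M, and MAR-1 binds some Fcγ receptors, so you will need basophil-depleted samples before assigning the signal to basophils.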